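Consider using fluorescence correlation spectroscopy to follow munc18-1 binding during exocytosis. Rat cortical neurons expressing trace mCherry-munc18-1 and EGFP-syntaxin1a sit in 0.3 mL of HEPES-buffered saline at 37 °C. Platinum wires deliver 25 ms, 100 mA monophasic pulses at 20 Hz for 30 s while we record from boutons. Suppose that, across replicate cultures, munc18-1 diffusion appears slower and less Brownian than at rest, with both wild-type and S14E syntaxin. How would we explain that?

Before drawing a binding model, let's add up what the electrodes deliver. Pulses of 25 ms at 20 Hz keep the current on half the time, whereas ordinary field stimulation uses about 1 ms. At 100 mA for a total of 15 s, we pass 1.5 C in one direction. Platinum wires can store only a tiny part of that reversibly, so nearly all of it drives electrolysis.

That is about 16 µmol of electrons in 0.3 mL, equivalent to roughly 50 mM base at the cathode, with acid and chlorine chemistry at the anode. Typical HEPES at 10 to 25 mM cannot hold the local pH. Mixing may cancel much of the acid and base, but it won't undo oxidation. Even if only 1% of the charge made hypochlorous acid, we would generate roughly 0.25 mM, enough to injure neurons. We also make about 0.2 mL of hydrogen, so bubbles can disturb the optics.

Then we have heating. Assuming a rough bath resistance of 100 ohms, we deposit 15 J, enough for about 12 °C before losses. Mild warming would speed diffusion, but heating from 37 °C towards the high forties can aggregate proteins and damage membranes.

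Could munc18-1 really be joining larger complexes? That could give slow, anomalous diffusion, but so could oxidation, aggregation and cell injury, and here the dose is ample. Damage would also reproduce across cultures and ignore the S14E substitution, so that agreement cannot show independence from Ser14 phosphorylation.

Our likeliest explanation is electrochemical and possibly thermal damage, and we cannot assign the change to exocytosis. We should first check that 25 ms is the actual setting, then repeat with charge-balanced biphasic pulses of 0.5 to 1 ms at the lowest effective current, with perfusion and pH and temperature monitoring. A real binding change should recover after stimulation, disappear with tetrodotoxin or calcium removal, and be absent for free mCherry.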